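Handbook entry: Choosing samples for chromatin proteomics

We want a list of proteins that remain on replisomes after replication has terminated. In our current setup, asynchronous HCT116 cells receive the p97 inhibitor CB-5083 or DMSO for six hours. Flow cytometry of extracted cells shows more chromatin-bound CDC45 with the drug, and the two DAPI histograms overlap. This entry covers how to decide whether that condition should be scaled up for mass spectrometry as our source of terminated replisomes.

The overlapping histograms follow six hours without an enzyme needed throughout the cell cycle. Inhibiting p97 appears to stall all phases together, which preserves their proportions even when cells barely move. Stalled forks also carry CDC45, so this preparation could fill your list with proteins from unfinished replication. Test progression before scaling up.

1. **Label parallel dishes before adding drug.** Start with 10 µM EdU for 20–30 minutes and harvest one dish immediately. This marks a cohort and records where it began, which a final pulse cannot do.
2. **Wash, then add inhibitor or DMSO.** Use the proteomics dose, since the effect needs measuring under your own conditions.
3. **Harvest at three hours, six hours and when controls finish S phase in a pilot.** Several times help distinguish delay from arrest.
4. **Stain for EdU, DNA and phospho-histone H3.** These identify the cohort, its progress and mitotic cells.
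5. **Calculate how far the cohort moved.** For undivided EdU-positive cells, position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). It should rise from about 0.5 towards 1 in DMSO, or the test is uninformative. Compare the rise between conditions, and count labelled cells reaching 4N or returning to G1 so that finishers are included.
6. **Compare mitotic fractions and give separate dishes a final EdU pulse.** A general stall should lower both mitosis and synthesis.

Base the decision chiefly on step 5. If treated cells keep pace and synthesis is normal, excess CDC45 in G2 supports using this material. If they lag, it may mix stalled and terminated replisomes, and sorting by DNA content will not reliably separate them. In that case, prepare material by depleting LRR1 or UBXN7, and verify that CDC45 is retained with normal EdU incorporation before booking the instrument.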